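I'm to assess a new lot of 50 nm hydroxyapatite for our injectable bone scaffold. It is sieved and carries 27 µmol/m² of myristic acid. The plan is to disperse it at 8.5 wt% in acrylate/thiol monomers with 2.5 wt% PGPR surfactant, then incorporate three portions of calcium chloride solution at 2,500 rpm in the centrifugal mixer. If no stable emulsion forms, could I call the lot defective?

Anyone would query the coating first, but 27 lies comfortably within the workable 17–38 µmol/m². However, I'd be judging a surface after exposing it to something else that sticks to surfaces. A test like that can end up measuring the exposure.

Here early PGPR can prevent emulsification, probably by shifting how the particles are wetted. Separately, centrifugal mixing may not emulsify this system. Either could make me condemn good powder.

I'll use that mixer only to disperse the particles, without PGPR. Then I'll shake in two water portions by hand, add the PGPR in an equal mass of the recipe's thiol, and shake in the third. Leaving it until afterwards could give a stable emulsion but closed pores. Not every lab finds this, so before judging the lot I'll compare the three addition points at one dose, checking stability and looking for pore windows by electron microscopy.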